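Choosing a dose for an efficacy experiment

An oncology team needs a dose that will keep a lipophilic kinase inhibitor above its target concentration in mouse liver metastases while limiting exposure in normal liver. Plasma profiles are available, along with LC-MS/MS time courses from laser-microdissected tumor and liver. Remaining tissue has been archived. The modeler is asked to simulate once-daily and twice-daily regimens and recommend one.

Every tissue value here has passed through microdissection, with no independent measure of recovery. That process can lose unequal fractions from tumor and liver, unseen by standards spiked at extraction. A model would interpret the losses as poor penetration, potentially inflating the dose and mistaking which tissue is more exposed.

Before simulating, assay homogenates of liver and cleanly trimmed metastases from the same mice and sampling times. For each tissue, fit both data sets to

dC/dt = k × (R × Cplasma − C),

where k governs how quickly tissue concentration C equilibrates and R is the tissue-to-plasma coefficient. Treat homogenates as observations of C and microdissected samples as observations of f × C. Crucially, each tissue receives its own recovery factor f. Its size cannot be taken from other drugs, for which evidence is sparse.

Plot the two data sets over time, raw and corrected, to check that a constant f reconciles them. Then simulate regimens from C, including uncertainty in f, and disclose the scaling. Without homogenates or equivalent recovery evidence, these tissue data cannot settle the dose.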